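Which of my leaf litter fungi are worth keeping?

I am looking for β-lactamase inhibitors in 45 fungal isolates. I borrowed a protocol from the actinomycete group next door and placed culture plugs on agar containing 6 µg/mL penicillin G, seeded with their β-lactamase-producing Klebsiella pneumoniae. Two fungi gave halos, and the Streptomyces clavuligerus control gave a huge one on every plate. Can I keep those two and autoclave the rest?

Best answer: Keep them all until you have tried more penicillin. Your dose suits strong clavulanic acid producers. A weak inhibitor probably leaves enough enzyme working to destroy that little antibiotic, so the lawn survives. At ten times the dose, the same partial inhibition can stop growth. Your control makes too much inhibitor to expose this gap.

Pour plates at 0, 6 and 60 µg/mL by adding 0, 10 or 100 µL of 60 mg/mL penicillin G per 100 mL of agar, and put plugs of each fungus on all three. Sterile plugs should give no halo, and the lawn must stay confluent at 60. If it thins, use the highest dose that allows even growth.

A halo only at 60 suggests a weak or scarce inhibitor. A halo without penicillin means an antibiotic, which could explain your two current hits. Confirm candidates by checking that methanol extracts block nitrocefin hydrolysis, with a solvent control.

Support for 60 is limited and comes from Streptomyces, so treat it as a starting point for fungi.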